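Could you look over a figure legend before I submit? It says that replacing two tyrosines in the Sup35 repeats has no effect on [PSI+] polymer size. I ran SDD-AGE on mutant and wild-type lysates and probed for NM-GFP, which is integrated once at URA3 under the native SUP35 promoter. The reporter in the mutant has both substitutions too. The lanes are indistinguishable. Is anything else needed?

Yes, you need the same comparison without NM-GFP. Even a mutation-matched fragment expressed this modestly can cancel a real size difference. Load reporter-free wild type and mutant at equal Sup35 levels, probe for Sup35 itself, and let that blot decide the legend. Should you still want a tag, use full-length Sup35 with the matching substitutions, once a side-by-side gel shows that it reproduces the untagged result. Masking is established for just one deletion and may not apply to your tyrosines. For now, write "no detectable difference in the presence of NM-GFP."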